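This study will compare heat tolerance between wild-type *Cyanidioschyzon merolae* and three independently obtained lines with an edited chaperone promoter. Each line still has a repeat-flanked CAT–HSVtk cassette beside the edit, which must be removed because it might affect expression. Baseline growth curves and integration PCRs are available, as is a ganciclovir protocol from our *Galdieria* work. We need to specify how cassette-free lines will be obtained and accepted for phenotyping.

**Selective agent.** We will use 5-fluoro-2′-deoxyuridine (5-FdU), which HSVtk activates to the thymidylate synthase inhibitor 5-FdUMP. The existing protocol will not be adopted, because drug performance varies among cyanidiophycean genera. In CAT–HSVtk *Cyanidiococcus*, ganciclovir permits nearly normal growth, so survival says little about cassette loss. Removal with 5-FdU is workable in *C. merolae*, but the reference dose and timetable come from a single *Cyanidiococcus* background and will be checked here.

**Step 1: Exposure.** Each edited line and the wild type will be inoculated into acidic liquid MA without chloramphenicol. The reference treatment will be 10 µg/mL 5-FdU, accompanied by 0, 2.5, 5, 20 and 40 µg/mL.

**Step 2: Dose decision.** At seven days, each culture will be compared with its untreated counterpart. A dose qualifies only if most marker-bearing cells are dead and wild type survives. This is the main decision in the plan, since carriers that are merely slowed can still outnumber recombinants. If slowing is all that any dose achieves, we will evaluate a different HSVtk substrate before replacing the marker.

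**Step 3: Recovery.** Cultures at the qualifying dose will remain under incubation even if they look lifeless. We provisionally expect regrowth at about 21 days and will record its actual onset. Collapse during the first week will not be scored as failure.

**Step 4: Acceptance.** Clones will be isolated from each recovered culture. An accepted clone must yield the predicted excision product with flanking primers, be negative with cassette-specific primers, and have regained chloramphenicol sensitivity. Its marked parent will serve as the cassette-positive control. Survivors that retain the cassette, including possible HSVtk mutants, will be excluded.

**Step 5: Phenotyping.** One accepted clone per independent line, with its promoter edit reconfirmed, will enter the heat tolerance comparison after growth in drug-free medium.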